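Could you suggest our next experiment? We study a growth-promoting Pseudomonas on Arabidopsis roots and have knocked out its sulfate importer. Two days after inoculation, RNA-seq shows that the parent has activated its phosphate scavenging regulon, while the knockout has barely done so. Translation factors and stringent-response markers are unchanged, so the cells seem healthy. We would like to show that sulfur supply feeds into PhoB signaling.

The usual move would be to start mutating the PhoB pathway, but that assumes your knockout can still turn genes on. Cells that have become inactive on the root would miss this regulon along with any other. Your markers cannot vouch for them, because relative transcript levels do not measure ongoing synthesis.

Give both strains a fluorescent reporter driven by an unrelated inducer, and verify it in broth. Treat separate sets of plants shortly after inoculation and on day two, including vehicle controls. Use the briefest exposure that clearly lifts the parent above vehicle. Identify all bacteria with a second label, calculate the proportion above the vehicle threshold in each replicate, and plate root washes for viability.

An early signal confirms delivery and reporter function. Losing it by day two, in living knockouts, points to quiescence, provided that the parent still responds. Keeping it makes PhoB, or a difference in root microenvironment, worth pursuing.

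This concern rests on one species in macrophages and may not carry over to roots. Until you have checked, claim only lower regulon expression.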